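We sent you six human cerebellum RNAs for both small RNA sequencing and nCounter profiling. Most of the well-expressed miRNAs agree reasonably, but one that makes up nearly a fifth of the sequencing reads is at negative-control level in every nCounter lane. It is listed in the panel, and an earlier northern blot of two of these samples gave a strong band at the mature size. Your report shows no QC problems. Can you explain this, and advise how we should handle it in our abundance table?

The likeliest explanation is that the nCounter assay is missing a miRNA that is really there, as your northern indicates. Is it miR-124? The human v1 panel can miss it even when abundant, though other versions may differ. Our QC controls check overall ligation and hybridization, so a single failed target would pass unnoticed.

There are two main possibilities:

1. Its 3′ end differs from the sequence the panel targets. The assay ligates a tag to that end, so trimmed, extended or tailed forms can be missed while still appearing in sequencing and northerns. Compare your untrimmed miRNA ends, after adapter removal only, with the panel's target sequence. If exact matches are rare, this is probably the cause.
2. Its probe or tagging reaction works poorly. Suspect this if exact matches are plentiful. We can test it with a dilution series of synthetic RNAs representing the panel sequence and your dominant isoform. Failure of both implicates the assay, while detection of only the panel sequence implicates the end variation.

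In the table, keep the platforms in separate columns and mark this entry "not reliably measured by nCounter; detected by sequencing and northern blot." Don't enter zero or substitute a sequencing value. Omitting it inflates every other nCounter percentage, so run qPCR on each RNA for it and at least two well-counted anchor miRNAs. Estimate its counts as anchor counts × 2^(anchor Cq − target Cq), average across anchors, and recompute all shares. This assumes similar assay efficiencies, so label it as approximate and qPCR-derived, and report the spread between anchors.

The one-fifth figure is a share of reads, which library ligation bias can inflate considerably. If you need its true abundance, run a quantitative northern against synthetic standards, which tolerates end variation.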